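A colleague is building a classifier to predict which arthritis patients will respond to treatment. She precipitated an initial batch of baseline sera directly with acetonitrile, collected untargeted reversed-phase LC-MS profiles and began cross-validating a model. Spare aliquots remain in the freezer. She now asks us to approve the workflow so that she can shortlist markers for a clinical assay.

Revisit the extraction first, because weak, noisy features can blunt the classifier and alter the shortlist. Direct precipitation may discard protein-bound metabolites. Mix nine volumes of fresh serum with one of 10% formic acid, giving 1%, and only then add four volumes of cold acetonitrile per volume of mixture. Less acid is insufficient, and acidifying her existing extracts recovers nothing. Expect stronger signals in both polarities and improved repeatability mostly in positive mode. Better prediction is not guaranteed. If pooled replicates confirm the analytical gain, re-extract every patient's serum and retrain.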